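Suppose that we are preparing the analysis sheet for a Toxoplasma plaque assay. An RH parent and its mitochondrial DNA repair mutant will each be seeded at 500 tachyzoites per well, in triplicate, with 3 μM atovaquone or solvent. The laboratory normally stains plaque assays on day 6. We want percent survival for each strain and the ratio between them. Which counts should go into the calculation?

The calculation assumes that a routine date captures every success, even under conditions that slow development. Where that assumption fails, unfinished cases enter the data as zeros. Blood-brain barrier layers derived from mouse stem cells illustrate this: tested after two days, as many human versions are, they leak, although they tighten within about a week. The reason for their slowness is unknown.

Here the unfinished cases are living vacuoles that have not yet cleared any fibroblasts. Day-6 counts could put both strains at zero survival, leaving the ratio undefined and hiding tolerance.

Repair-deficient parasites can survive uninterrupted atovaquone without plaquing by days 5–7, so the numerator must come later. Add drug after invasion, leave it on, check spare wells for healthy vacuoles at the routine date, and fix both treated sets at about day 12. Take the denominator from separate solvent plates fixed on day 6. Calculate 100 × treated plaques / solvent plaques for each strain, including small plaques, and record both dates.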